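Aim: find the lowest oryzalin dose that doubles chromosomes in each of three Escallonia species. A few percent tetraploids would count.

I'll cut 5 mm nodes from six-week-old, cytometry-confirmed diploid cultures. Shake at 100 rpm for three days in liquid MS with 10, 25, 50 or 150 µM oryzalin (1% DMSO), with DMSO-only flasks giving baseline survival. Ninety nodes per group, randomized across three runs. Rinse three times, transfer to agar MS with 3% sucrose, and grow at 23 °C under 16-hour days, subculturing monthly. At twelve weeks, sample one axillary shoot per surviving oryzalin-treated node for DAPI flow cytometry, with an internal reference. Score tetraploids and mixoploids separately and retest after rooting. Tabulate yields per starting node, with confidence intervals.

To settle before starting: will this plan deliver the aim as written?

Let's start with how many tetraploids we could expect to count. With ninety nodes per species and dose, a true yield of 3% gives about three plants, and the chance of seeing none is roughly 6%. That is adequate for detection, but it means the lowest effective dose could be decided by just two or three shoots.

Now we set that beside doubling without oryzalin. Axillary meristems are usually stable, and the stocks are confirmed diploid, so the background is probably small. However, a stock test can miss rare polyploid sectors and cannot cover the following twelve weeks. An illustrative background of 1% would put at least one tetraploid in about 60% of groups if most nodes survived. The DMSO flasks could reveal this, but only oryzalin-treated shoots reach the cytometer. Retesting after rooting confirms that a plant is tetraploid without telling us why.

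Next comes the dose range. Oryzalin disrupts plant microtubules at roughly micromolar concentrations or below, and three days of shaking gives it considerable time to enter a 5 mm node. Bud scales may slow uptake, but 10 µM could easily clear a bar of a few percent. We would then know only that the minimum lies at or below our first dose. At the other end, 150 µM may precipitate or kill many nodes, but that matters little when we are seeking the minimum, and yields per starting node already account for deaths.

Could diploid cells outgrow doubled ones in mixed shoots? They could, but twelve weeks of growth, separate mixoploid scoring and the later retest deal reasonably with that.

As written, the plan risks misidentifying the lowest effective dose, so I would make two changes. We should put the DMSO-only shoots through the same cytometry, and extend the series down to about 1 and 3 µM. I am fairly confident both are worthwhile, because we need to bracket a threshold where even a small background could mislead us.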